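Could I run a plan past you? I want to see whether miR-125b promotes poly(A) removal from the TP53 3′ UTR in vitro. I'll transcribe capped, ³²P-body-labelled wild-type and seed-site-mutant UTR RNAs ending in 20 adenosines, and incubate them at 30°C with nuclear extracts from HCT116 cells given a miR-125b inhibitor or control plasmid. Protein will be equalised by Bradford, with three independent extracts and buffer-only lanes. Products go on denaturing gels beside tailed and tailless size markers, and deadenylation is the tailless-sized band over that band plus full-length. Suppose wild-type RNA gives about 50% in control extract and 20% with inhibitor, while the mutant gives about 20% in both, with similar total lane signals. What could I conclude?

If this result led me to a wrong answer, where would the error be hiding? I would look first at the extracts. Inhibiting miR-125b in living cells can raise p53 and change other proteins, and Bradford would not reveal a loss of deadenylase activity. But a generally weaker extract should also process the mutant less, and that stays at 20%. Likewise, if the mutation simply made the RNA a poorer substrate through folding, I would not expect the inhibitor to bring wild type down to the same level. An indirect explanation needs a second factor that depends on both miR-125b and those same few nucleotides. That is possible, but much less likely than miR-125b binding its site.

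Next I would question the band, because a gel reports length and does not identify which end was shortened. Could a cut elsewhere mimic tail removal? It would have to remove about 20 nucleotides and depend on both the seed site and the microRNA. Argonaute slicing needs extensive pairing and would cut at the internal site, while the cap protects against 5′ trimming. General decay would tend to give smears and lost signal, yet the lane totals are similar. Losing 20 nucleotides is a small shift on a long UTR, but the tailed and tailless markers show directly whether the gel resolves it. With those separated, I find tail removal much the likeliest reading.

I would conclude that miR-125b promotes deadenylation of the TP53 3′ UTR in these extracts through its seed site, raising the deadenylated fraction from a background of about 20% to about 50% at this incubation time. That 2.5-fold difference is in product fraction and is not a rate measurement. The experiment does not identify the deadenylase or show that the reaction occurs in the nuclei of intact cells, but it supports the in vitro claim you set out to test.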